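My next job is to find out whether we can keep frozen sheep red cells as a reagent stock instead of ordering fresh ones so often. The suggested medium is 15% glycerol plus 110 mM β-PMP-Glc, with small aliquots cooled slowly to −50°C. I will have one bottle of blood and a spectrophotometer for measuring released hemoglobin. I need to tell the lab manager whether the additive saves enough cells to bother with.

I would ordinarily mix on ice and freeze promptly, but that is just how this additive fails with human red cells. There, cold or omitted incubation leaves about a fifth intact, whereas 5–10 minutes at room temperature leaves about half, and plain glycerol roughly a third. That timing has not been established for sheep, so handling belongs in my first experiment.

I will divide the bottle among six conditions, each in triplicate. Medium with additive and medium without will each get no wait, 10 minutes on ice or 10 minutes at room temperature. I will stagger the mixing so that all the waits end at loading, then put everything through the same cooling run and a 37°C thaw.

For each handling, the benefit is control hemolysis minus additive hemolysis. A larger benefit after the warm wait means that I write that timed step into our stock recipe. The same benefit in all three means that we use the additive and keep working on ice. No benefit anywhere means that I try both stronger and weaker doses before advising the manager.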